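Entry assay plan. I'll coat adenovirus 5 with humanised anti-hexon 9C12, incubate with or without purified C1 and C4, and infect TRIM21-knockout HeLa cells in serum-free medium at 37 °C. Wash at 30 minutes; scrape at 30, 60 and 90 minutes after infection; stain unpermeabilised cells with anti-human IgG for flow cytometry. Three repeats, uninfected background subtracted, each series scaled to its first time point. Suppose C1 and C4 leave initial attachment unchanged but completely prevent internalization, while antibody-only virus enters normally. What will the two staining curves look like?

The cells are unpermeabilised, so anti-human IgG reports only the 9C12 on virus still at the surface. Scraping preserves that material, whereas trypsin could strip it. Once a particle is endocytosed, its antibody is out of reach and stops contributing. The wash at 30 minutes removes free virus, so from then on I am following the fate of the bound pool.

Adenovirus 5 enters within tens of minutes at 37 °C, so some antibody-only virus will already be inside at the first sample. Binding continues until the wash, however, leaving recently attached particles on the surface to follow. These should mostly disappear over the next hour. The TRIM21 knockout does not alter this, since TRIM21 acts in the cytosol after entry.

Could C1 or deposited C4b cover the Fc and hide 9C12 from the detection antibody? They might lower staining per particle. To distort the curve, though, masking would have to change substantially between 30 and 90 minutes. Complement is deposited during the preincubation, free components are washed away, and the serum-free medium supplies no more. A roughly constant masking factor cancels when each series is scaled to its own first point, so it should not change the comparison.

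With C1 and C4, virus attaches normally and stays outside. Multivalent attachment should keep most of it there for the hour, and any slow loss of virus or antibody would affect both conditions. The raw 30-minute signals may differ because of earlier uptake or masking, but scaling removes that difference.

Both curves will therefore start at 100% at 30 minutes. The antibody-only curve will fall clearly by 60 minutes and further towards background by 90, while the curve with C1 and C4 will stay high and nearly flat, with at most a slight downward drift.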